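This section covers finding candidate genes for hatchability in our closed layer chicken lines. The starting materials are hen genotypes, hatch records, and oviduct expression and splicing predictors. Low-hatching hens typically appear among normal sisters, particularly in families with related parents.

1. Run mixed-model scans coded 0/1/2, 1/0/0 and 0/0/1, reference homozygote first, because additive coding alone weakens recessive signals.
2. Keep each variant's better recessive test, reversing 1/0/0 signs so that effects describe the alternate allele.
3. Where recessive peaks are stronger, send those unthresholded statistics to both S-PrediXcan and colocalization. Dosage predictors remain useful because transcripts can change additively while only homozygotes suffer.
4. Require PP.H4 above 0.8 for significant genes and inspect off-peak inflation, because selecting codings exaggerates significance and calibration remains unverified.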